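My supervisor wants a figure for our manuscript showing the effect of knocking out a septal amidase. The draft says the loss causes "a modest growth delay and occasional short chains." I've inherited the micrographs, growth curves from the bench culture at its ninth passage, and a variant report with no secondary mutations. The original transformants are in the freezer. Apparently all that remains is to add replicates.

More replicates of passage nine won't establish "modest." Five passages or so can remove much of an amidase mutant's defect, and an empty variant report doesn't exclude that. The evidence is narrow, so I'll test it here. I'll revive several independent original transformants, score them immediately, and take them and the parent out to passage nine. Then I'll compare both ages together, with minimal regrowth, for growth and the longest chains. If they match, the sentence stands. Otherwise the figure shows both, labelled by passage, and our severity claim rests on the earliest.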